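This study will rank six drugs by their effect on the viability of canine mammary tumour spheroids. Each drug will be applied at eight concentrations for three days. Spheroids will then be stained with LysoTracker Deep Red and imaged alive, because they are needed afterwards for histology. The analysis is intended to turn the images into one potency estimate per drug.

Each total fluorescence value arises by summing dye signal across a spheroid's image, so it combines size with brightness. In LNCaP and VCaP prostate spheroids, treated for two and four days respectively, this total falls with dose and usually follows ATP. Scoring toxicity as increased staining could therefore miss active drugs. Whether canine mammary tissue behaves similarly remains to be shown.

One dose-response plate will precede the screen, using the full three-day exposure. After staining with 20 nM dye for about 8 hours, we will record total intensity, mean intensity and area, then assay ATP in the same wells. Total signal per unit ATP will be plotted against concentration. Mean intensity will be analysed separately.

Why would a reputed damage marker decline under treatment? Its total depends partly on spheroid size, so both arrested growth and cell loss can lower it relative to controls. The dye collects in the outer layers, although a link to metabolic activity is unproven.

If the ratio shifts with dose, we will adopt another viability measure and test for senescence or lysosomal effects. If total signal follows ATP, we will rank drugs by the EC50 of its decline.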